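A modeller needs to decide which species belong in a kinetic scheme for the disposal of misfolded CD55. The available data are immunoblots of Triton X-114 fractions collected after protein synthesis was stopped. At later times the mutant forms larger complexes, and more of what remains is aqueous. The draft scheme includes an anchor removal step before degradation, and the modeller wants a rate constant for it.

Most people would fit the rising aqueous share to an exponential. However, aqueous signal = U + H, where U is unanchored protein and H is anchored protein held there by aggregation. Growth in H alone could produce the curve.

To minimize H, treat each whole lysate with 3 M guanidine hydrochloride for 45 minutes before partitioning. Dilute 240 µL of this mixture with 150 µL of 2% and 1,000 µL of 0.1% Triton X-114.

Confirming the anchor requires cleavage by the phospholipase PIPLC, which can fail at the resulting 0.5 M guanidine. Hence, separate at 37°C, retain only the 50 µL detergent phase, and restore it to 600 µL with cold 0.1% buffer. This leaves 0.5 × 50/600 ≈ 0.04 M. Incubate with and without 8 U PIPLC for 2.5 hours at room temperature, then repartition, checking that an endogenous anchored protein shifts.

If late samples now enter detergent and leave only with enzyme, the removal step loses its support. The assay is qualitative and narrowly tested, so any rate constant needs independent measurement.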